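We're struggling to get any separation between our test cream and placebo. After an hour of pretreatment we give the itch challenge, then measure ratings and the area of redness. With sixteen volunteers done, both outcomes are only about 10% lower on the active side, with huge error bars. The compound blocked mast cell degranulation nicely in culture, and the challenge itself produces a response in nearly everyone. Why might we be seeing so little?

My best bet is that your challenge bypasses the step your compound blocks. You don't say what you use, but histamine acts directly on nerves and vessels, downstream of degranulation, so even a perfect mast cell stabiliser would do little. Cowhage also largely bypasses mast cells.

These are the possibilities, likeliest first:

- The challenge doesn't depend on mast cells. Switch to a skin prick with allergen in sensitised volunteers if your culture work used IgE stimulation, or with codeine or compound 48/80 if it used the MRGPRX2 route. Blocking one route doesn't guarantee blocking the other. You'll need ethics approval and cover for allergic reactions.
- Too little compound reaches the dermis. An hour is short for many creams, so this becomes the leading suspect if you already use a mast cell trigger. Measure dermal levels in excised skin against your effective culture concentration, then try occlusion or several days of application.
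- The culture result doesn't carry over to skin. Cromoglicate, for example, inhibits rodent mast cells but does little to human skin ones. Test your compound on primary human skin mast cells or fresh explants.
- A strong challenge or noisy readout hides the effect. Use a dose giving about half the maximal response, duplicate sites and blinded scoring. Add weal size at 15 minutes, since it tracks local histamine release more directly than itch or flare.

The quickest way to separate these is a pilot in six to eight people, giving histamine and a mast cell trigger on both active and placebo skin. Suppression of only the trigger response supports your mechanism. If neither falls, pursue delivery and potency. Include a separate visit with 10 mg oral cetirizine, two to four hours beforehand, to show that your assay can detect inhibition.

Before recruiting more, calculate the confidence interval on the within-person differences. Error bars for each side include between-person variation, and the paired interval will tell you whether a worthwhile effect is still possible.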